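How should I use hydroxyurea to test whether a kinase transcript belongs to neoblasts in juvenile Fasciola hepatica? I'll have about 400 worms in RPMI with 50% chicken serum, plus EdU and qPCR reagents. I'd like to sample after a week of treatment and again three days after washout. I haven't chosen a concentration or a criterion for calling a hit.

**Best answer:** Your second sample depends on what the cells can still do after a week under an inhibitor. Push any treatment far enough and its tidy action can give way to damage. Streptozotocin, for instance, selectively kills insulin-producing cells in cultured islets, yet a slightly higher dose kills almost everything. The reason is unknown, but the pattern is a useful warning.

If your neoblasts can't restart, a criterion of "falls, then rebounds" will reject the genes you want.

Seven days at 25 mM suppresses proliferation, but don't consider it reversible. Three days after washout, worms are growing while EdU-positive nuclei remain scarce, possibly because the cells die. If you use it, replace the drug daily and sample age-matched controls both times, pulsing separate worms with EdU for 24 hours. Call a provisional hit when the kinase falls and stays low with nanos, argonaute and labelling. To require rebound, first find a milder regimen after which labelling returns. Even 10 mM isn't known to be reversible.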